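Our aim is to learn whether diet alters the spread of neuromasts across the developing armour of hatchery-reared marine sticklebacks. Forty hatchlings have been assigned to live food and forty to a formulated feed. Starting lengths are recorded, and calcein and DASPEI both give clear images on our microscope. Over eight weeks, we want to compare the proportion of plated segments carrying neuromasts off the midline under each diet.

Each fish will receive DASPEI at most once. Restaining is reported to make neuromast labelling unreliable, so weekly double staining could depress later counts. Slower growers would also reach each stage after more exposures, letting staining failure resemble a diet effect.

1. Within each diet, house eight fish individually and follow their plates weekly using only 0.2% calcein for 10 minutes, two washes and light anaesthesia.
2. Each week, give calcein to four previously unstained fish per diet, adjusting dates to the tracked fish's progress. One or two days later, apply 0.025% DASPEI for 15 minutes, then rinse, image and retire them.
3. Score every segment for any calcification and for neuromasts that are absent, only on the midline or off it.
4. Compare diets at matching plate counts, treating segments as grouped within fish.

The neuromast sequence will be inferred across animals. Evidence for the restriction is thin and inconsistent between laboratories. Before relaxing it, compare repeatedly stained fish with stage-matched, newly stained siblings throughout the full schedule.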